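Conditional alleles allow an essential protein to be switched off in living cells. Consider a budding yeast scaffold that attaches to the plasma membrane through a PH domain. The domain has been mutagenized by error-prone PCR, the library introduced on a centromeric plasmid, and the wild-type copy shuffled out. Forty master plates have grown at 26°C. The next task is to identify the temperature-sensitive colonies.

A quick screen at 37°C alone could discard useful mutants as healthy. Yeast with mutations near a lipid-binding pocket can fail at 35°C yet grow at 37°C, possibly because heat raises PI(4,5)P2 enough to offset weak binding. Replicate every master to 26°C, 35°C, and 37°C, and score after two days. Keep colonies that grow at 26°C and fail on either warm plate. The intermediate plate belongs in the primary screen, since retesting cannot recover discarded colonies. How often such reversals occur is unknown, so repeat any you find in incubators with verified temperatures.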